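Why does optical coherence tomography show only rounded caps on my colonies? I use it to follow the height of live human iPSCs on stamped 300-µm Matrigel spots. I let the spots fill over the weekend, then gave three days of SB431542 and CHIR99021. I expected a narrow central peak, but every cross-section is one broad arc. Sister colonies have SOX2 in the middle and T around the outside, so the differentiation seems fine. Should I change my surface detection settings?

Broad arcs are what colonies usually form when they are confluent at induction, so your scans are probably right. These domes generally keep a SOX2 center and T edge, which means your staining cannot vouch for their shape.

Reseed, and start both compounds when most spots are at least about half covered but still have exposed Matrigel. On day three, look for a localized peak above a flat base. The evidence is mostly qualitative and from one line, so scan a few confluent controls alongside, using your current settings.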